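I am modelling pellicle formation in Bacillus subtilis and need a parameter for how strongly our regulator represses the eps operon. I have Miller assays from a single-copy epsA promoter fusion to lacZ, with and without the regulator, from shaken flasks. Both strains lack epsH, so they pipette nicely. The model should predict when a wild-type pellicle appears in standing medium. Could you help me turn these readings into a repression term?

A term fitted to these readings could give your model repression that wild-type pellicles hardly experience. Sharing the epsH deletion cancels its influence only if it does not interact with the regulator mutation. Such a background can make an almost absent effect look twofold. The evidence comes from one regulator and promoter in another species, so check yours as follows.

1. Put the same reporter into wild type and regulator mutant with every matrix gene intact.
2. Grow these beside your existing pair, standing, in the medium and at the temperature you are modelling.
3. Harvest pellicle and liquid together, disperse thoroughly, and read OD600 from the suspension you assay. Check against total protein if clumps remain.
4. Take your parameter from the intact mutant divided by the intact wild type, with its confidence interval and the absolute difference. If it lies close to one, omit the repression term.
5. Separately, test the regulator-by-background interaction in a two-way ANOVA on log activity. Use the epsH strains for further fitting only if the ratios agree within a narrow interval.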